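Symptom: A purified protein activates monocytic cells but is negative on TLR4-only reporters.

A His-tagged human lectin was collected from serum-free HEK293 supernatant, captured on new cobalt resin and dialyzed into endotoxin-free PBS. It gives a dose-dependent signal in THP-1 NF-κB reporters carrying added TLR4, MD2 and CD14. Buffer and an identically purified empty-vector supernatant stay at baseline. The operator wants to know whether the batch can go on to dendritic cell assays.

Likely cause: Check the expression host first. This pattern is a warning when protein comes from a lipid IVA strain of E. coli, such as ClearColi. Bacterial contaminants, probably lipoproteins, can then escape a TLR4 test while stimulating monocytes, and the batch needs polymyxin B resin followed by a recheck on CD14-rich reporters.

This lectin was secreted by human cells, so there was no bacterial host to supply those contaminants. The quiet empty-vector preparation also argues against anything introduced by the medium, column or buffers. The ordinary reading is appropriate: the lectin probably activates the cells through a route that the TLR4-only line does not report.

Action: Use the batch as it is. Polymyxin treatment would add handling and could cost protein. Apply a dilution series to immature dendritic cells, alongside buffer, matching volumes of the empty-vector preparation and an LPS positive control. Measure CD83 and CD86 on viable cells, and repeat with cells from several donors before concluding that the lectin drives maturation.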